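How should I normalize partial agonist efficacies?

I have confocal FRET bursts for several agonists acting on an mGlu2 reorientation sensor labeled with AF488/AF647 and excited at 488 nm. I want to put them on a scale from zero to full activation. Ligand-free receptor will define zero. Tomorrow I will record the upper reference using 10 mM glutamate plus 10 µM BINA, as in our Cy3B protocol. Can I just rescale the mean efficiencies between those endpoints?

Make tomorrow's reference with 1 µM BINA. The Cy3B dose works in green light, but at 488 nm the compound raises the fluorescent background. That can conceal bursts and bias their efficiencies, and an error in your reference would spread to every agonist. Alongside 10 mM glutamate, 1 µM should deliver complete reorientation with bursts you can still pick out.

Support for this is limited to a qualitative observation, so make two checks. Run the reference mixture without receptor and make sure its count rate is comfortably below your search threshold. Also confirm on your Cy3B reorientation sensor that going from 1 to 10 µM adds no further active population. Keep the solvent constant by using a tenfold weaker stock for the lower dose.

Next, remove background rate × burst duration from each channel's counts, using each condition's own rate. Doing this at 10 µM would still leave you without the concealed bursts. Finally, fit the active fractions, f, and calculate relative efficacy as (f_agonist − f_unliganded)/(f_reference − f_unliganded). State the reference dose with your scale.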